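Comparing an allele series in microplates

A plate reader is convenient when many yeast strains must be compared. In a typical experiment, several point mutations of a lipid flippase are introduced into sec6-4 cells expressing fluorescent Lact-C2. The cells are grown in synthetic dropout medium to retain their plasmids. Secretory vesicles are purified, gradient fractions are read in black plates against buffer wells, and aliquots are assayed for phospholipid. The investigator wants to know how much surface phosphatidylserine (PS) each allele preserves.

The most important wells on the plate contain vesicles with no PS, prepared from cells grown in the same medium as the others. Such vesicles still fluoresce, and their reading is the true zero of the assay. Buffer wells miss this background, and equal probe expression does not cancel it. In synthetic medium it may reach about two-thirds of the wild-type signal, so an allele that preserves almost no exposure can look only mildly impaired. That size is provisional and its cause is unknown, so measure it yourself.

1. Grow a sec6-4 cho1Δ strain expressing the same probe beside the parent and mutants. It needs about 1 mM ethanolamine, so supplement every culture alike. Rich medium tends to lower the background and is preferable if plasmid retention and survival after the temperature shift allow it.

2. Shift the cultures to 37 °C for two hours. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g, and float the membranes through 15–30% Nycodenz. Include 0.1 M NaCl to limit nonspecific binding.

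3. Locate a phospholipid peak that contains Pma1 and appears only after the shift. Calculate fluorescence per phospholipid there and in adjacent fractions. Alleles without a clean peak cannot be scored.

4. For each independent preparation, calculate relative exposure as (allele − cho1Δ) / (parent − cho1Δ). If the background were two-thirds, an allele giving three-quarters of the parent's signal would retain only one-quarter of its exposure.

5. Report the uncertainty, which subtraction enlarges, and test each allele against both controls. An allele matching cho1Δ has no detectable exposed PS. If the controls overlap, the assay is uninformative.

The calculation assumes a common background and a linear response above it, and neither is proven. It describes low-density vesicles only. Measure total vesicle PS before blaming flipping for what could be reduced supply.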